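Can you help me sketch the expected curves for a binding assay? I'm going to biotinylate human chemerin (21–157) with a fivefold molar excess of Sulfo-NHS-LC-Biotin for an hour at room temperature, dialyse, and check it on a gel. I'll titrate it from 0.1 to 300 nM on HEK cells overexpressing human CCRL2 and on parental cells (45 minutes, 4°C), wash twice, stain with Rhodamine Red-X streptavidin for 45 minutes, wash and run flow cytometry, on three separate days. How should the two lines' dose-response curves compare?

The first place to lose binding activity is the labelling reaction, since biotin on lysines or the amino terminus could obstruct receptor contact. However, some of a fivefold excess hydrolyses, leaving roughly one to three biotins per protein spread over several sites. Most molecules would have to be disabled to erase the difference between the lines, so a modest affinity shift is more plausible. Dialysis then removes the free biotin that would compete for streptavidin.

On the cells, basic chemerin can also bind heparan sulfate. Both lines should share this weaker binding, which is likely to matter mainly at the highest concentrations. Little ligand should disappear inside, because the incubation is cold and CCRL2 internalises chemerin poorly.

Some bound ligand will dissociate during washing and staining. Keeping these steps cold slows the loss, and streptavidin can stabilise neighbouring ligands by bridging them. With overexpressed receptor, ample signal should remain.

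On a logarithmic concentration axis, the CCRL2 cells should give a sigmoidal rise in median fluorescence, with a midpoint roughly between a few and a few tens of nanomolar, approaching a plateau by 100 to 300 nM. Parental cells should stay much lower, perhaps creeping upward at the top doses. Subtracting the parental curve should leave a saturable CCRL2-dependent component. Its midpoint is an apparent affinity for biotinylated chemerin under these wash conditions.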